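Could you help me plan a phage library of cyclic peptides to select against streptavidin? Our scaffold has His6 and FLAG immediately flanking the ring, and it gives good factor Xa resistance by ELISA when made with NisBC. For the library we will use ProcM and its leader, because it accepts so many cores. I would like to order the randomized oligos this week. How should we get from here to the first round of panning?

Hold the order until the scaffold works with ProcM. Every library member will inherit that FLAG, and the enzyme has to process the tags along with the core. FLAG can abolish ProcM cyclization of a peptide that NisBC handles well, so you could be panning linear peptides.

1. Build the reporter with the less charged HA replacing FLAG, and test both. This preference has a slim basis, so the comparison matters.
2. Capture through one tag and detect the other. Percent resistance is 100 × digested signal ÷ mock-digested signal.
3. Set the baseline with no-enzyme, serine-to-alanine and cysteine-to-alanine controls. A threonine variant that retains some resistance argues for enzymatic closure.
4. Join the successful precursor through a linker to the C-terminus of pIII, which remains in the cytoplasm with ProcM before assembly. Avoid Sec-exported N-terminal fusions, which are likely to be displayed without rings.
5. Repeat the digestion assay on phage.

Once resistance on phage clearly exceeds the controls, order the oligos with the validated flanks, build the library and begin panning.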